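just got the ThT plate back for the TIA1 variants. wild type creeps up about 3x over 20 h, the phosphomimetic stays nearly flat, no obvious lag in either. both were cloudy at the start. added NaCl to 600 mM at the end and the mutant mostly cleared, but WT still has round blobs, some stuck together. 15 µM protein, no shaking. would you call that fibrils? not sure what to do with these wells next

I wouldn't call it fibrils yet. My best bet is that WT droplets have aged into gels, which would explain the salt resistance and sticking, while the mutant stays reversible. ThT also brightens in viscous condensates, so a threefold rise without a lag is weak evidence. Fibrils could still be growing inside the blobs.

Keep the wells sealed and image them first in brightfield and the ThT channel. Smooth, evenly lit spheres that stay stuck without merging suggest gels, while bright spikes suggest fibrils. Then put about 5 µL of each variant on a grid for negative stain EM, your most direct test. Pipette from the bottom and rinse with water before staining to remove salt.

Split the rest, incubate with or without 2% SDS for 10 minutes at room temperature, spin at about 20,000 g for 20 minutes, and run supernatants and pellets on a gel. SDS resistance supports amyloid, though dissolving doesn't exclude labile fibrils. Compare with and without reducing agent in case disulfides contribute.

Next plate, include a ThT-only blank and salt-challenge separate wells at 0, 2, 6 and 20 hours to see when WT stops clearing. Try 500 mM pH-adjusted arginine alongside. Some condensates resist salt even when fresh yet dissolve in arginine, probably because it competes for contacts that salt leaves intact. TIA1 may differ, but clearing would argue against stable fibrils. Older droplets can need more, so persistence wouldn't prove fibrils.

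If EM isn't available, save some untreated WT, sonicate it and seed fresh protein at 5%. A faster rise than in unseeded wells would support fibrils.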